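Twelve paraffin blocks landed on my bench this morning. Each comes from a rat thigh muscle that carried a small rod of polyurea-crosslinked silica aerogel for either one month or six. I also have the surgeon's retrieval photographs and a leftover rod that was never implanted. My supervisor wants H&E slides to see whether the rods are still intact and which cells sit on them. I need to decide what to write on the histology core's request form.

The line that matters most on that form is the slide type, and I will write "egg albumin-coated glass, no substitutions." Left to choose, the core will probably use Superfrost, silane or poly-L-lysine. The rods should survive processing and cut at 5 µm, but the slices readily lift off those slides early in staining. I would get holes that resemble resorption or cysts, and the surface cells might leave with the aerogel, making the reaction look too mild. That would spoil both answers. Albumin can keep the material on through H&E and coverslipping. Polymethylmethacrylate embedding with plastic slides also holds it, but the plastic's refractive index makes for poor light microscopy.

Before sending anything, I will log each rod's presence, size and condition from the retrieval photographs, so I can trace later losses. I will ask for spare sections too, since a hard rod may take several passes to cut evenly.

Support for albumin is thin, so I want a trial first, using one implant section and one from the leftover rod, processed alike. I will look at both before dewaxing and again after coverslipping. If aerogel is already missing at the first look, I should suspect cutting or transfer. If it disappears between looks, adhesion failed.

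Should any slides come back with gaps, I will have those blocks recut onto albumin. Where that is impossible, I will score the surrounding muscle and mark the rod area and any disrupted interface as not assessable. A hole alone will never count as degradation.

Finally, whoever scores these needs to know the coating and see the control. Aerogel takes up some stain without ever being implanted, and striations, dark patches or unfocused areas need that comparison. I also cannot claim growth into the pores from surface contact, because nanometer-scale pores are below what our light microscope resolves.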